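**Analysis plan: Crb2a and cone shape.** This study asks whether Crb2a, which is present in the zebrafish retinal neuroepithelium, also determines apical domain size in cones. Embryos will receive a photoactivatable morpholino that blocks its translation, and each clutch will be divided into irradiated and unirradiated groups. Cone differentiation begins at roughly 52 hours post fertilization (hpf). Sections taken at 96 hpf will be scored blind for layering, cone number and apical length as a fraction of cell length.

The primary comparison will be between embryos irradiated at 30 hpf, calculated as onset minus 22 hours, and their unirradiated siblings. Existing protein must decay after translation stops, so irradiating within about ten hours of onset risks a false negative. Because this lead is provisional, a pilot at 24, 30, 36 and 42 hpf will confirm or replace it with the latest time giving a robust effect and intact layers. An unchanged apical fraction will be reported as inconclusive unless staining shows that Crb2a was depleted at 52 hpf.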